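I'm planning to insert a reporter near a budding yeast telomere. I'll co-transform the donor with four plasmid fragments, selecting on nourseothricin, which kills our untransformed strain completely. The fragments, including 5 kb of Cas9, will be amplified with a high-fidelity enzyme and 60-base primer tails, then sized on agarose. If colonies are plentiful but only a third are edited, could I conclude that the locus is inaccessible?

Most people would first blame leaky selection, but your drug leaves no untransformed survivors. My concern is that size alone vouches for your ingredients, and different substances that migrate together are read as one. In fluorescent assays of DNA nicks, dye impurities can sit in the DNA band and be scored as incorporated label.

Your Cas9 band might likewise include molecules lacking an overlap. This probably happens with some long amplicons, although the mechanism is unknown. Cells can build a resistance plasmid without that fragment, so you could be blaming chromatin in cells that have no Cas9.

Intact ends can matter more here than polymerase accuracy. Before transforming, try amplifying each diluted, purified fragment with 20-mers matching its outermost bases, including a blank and a correctly assembled plasmid. If a fragment fails and the plasmid amplifies, switch polymerase, even to a less faithful one, and retest. A pass only proves that some molecules are whole, so also run PCR across every plasmid junction in unedited colonies before attributing anything to the locus.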